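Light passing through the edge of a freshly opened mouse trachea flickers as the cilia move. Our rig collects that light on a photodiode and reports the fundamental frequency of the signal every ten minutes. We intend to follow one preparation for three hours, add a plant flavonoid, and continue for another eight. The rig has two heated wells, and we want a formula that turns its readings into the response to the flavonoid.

The photodiode registers the beat, so it inherits whatever the bath does to the cilia. Any before-and-after difference has two terms:

Observed change = flavonoid response + change with time.

Without glucose, the last term turns negative within hours. To sustain the beat, fill both wells with 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C. That suffices for twelve hours, although it supplies no calcium, magnesium or buffer. The time term now becomes positive, reaching around a third of the starting frequency. Its cause is unknown, and richer medium does not abolish it, so it must be measured.

Put half the trachea in each well and give one half vehicle alone. Its change estimates the time term, and subtraction yields:

Response = (treated after − treated before) − (vehicle after − vehicle before).

Repeat across mice. Little evidence backs this bath, and continuous recording is untested, so first run untreated halves for eleven hours, one in L-15 with 10% fetal bovine serum. Inspect pH, viability and bead movement separately, since flicker does not prove transport.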